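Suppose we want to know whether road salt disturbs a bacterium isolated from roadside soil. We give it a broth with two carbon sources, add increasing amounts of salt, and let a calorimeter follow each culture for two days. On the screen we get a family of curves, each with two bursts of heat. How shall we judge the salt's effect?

You might measure the opening climb. Yet salt could spare that burst and hit the next, or raise the speed limit while weakening nutrient affinity, leaving the climb unchanged.

So put total heat released so far, H, along the bottom, and heat flow, P, up the side. Now fit one burst at a time: P = r0·H·(H0 − H)/(H0 − H + Hf). H0 marks where the food would run out. Then ask two questions of each burst, relative to the unsalted culture. Has r0, the maximal rate, moved? Has Hf grown, signaling weaker apparent affinity?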